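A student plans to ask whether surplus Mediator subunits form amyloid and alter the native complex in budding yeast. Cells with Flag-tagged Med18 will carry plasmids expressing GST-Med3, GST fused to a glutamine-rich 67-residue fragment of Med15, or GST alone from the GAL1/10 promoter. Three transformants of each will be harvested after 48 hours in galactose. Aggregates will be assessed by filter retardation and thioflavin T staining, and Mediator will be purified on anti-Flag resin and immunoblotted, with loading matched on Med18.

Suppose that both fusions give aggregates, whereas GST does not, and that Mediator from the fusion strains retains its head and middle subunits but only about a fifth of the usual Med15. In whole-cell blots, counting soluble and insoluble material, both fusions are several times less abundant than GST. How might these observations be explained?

My first thought is that the glutamine-rich fusions recruit endogenous Med15 into aggregates. Med15 sits in the tail of Mediator and is held there partly through Med3, so it could be withdrawn while the head and middle stay intact. Matching on Med18 makes this a real change in composition. However, surplus soluble Med3 could also compete for tail partners, and displaced Med15 could be degraded. The similar effect of the short Med15 fragment favours coaggregation, but I would want to find full-length Med15 in the insoluble fraction.

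Why, then, are the fusions scarcer than GST? Insolubility alone won't explain it if the pellet is fully solubilised and counted. Faster degradation or selection for low plasmid copy number over 48 hours could each contribute. But I also have to consider the promoter. Med15 is Gal11, a major target through which Gal4 recruits Mediator to GAL1/10. Losing four fifths of it from the complex could plausibly lower transcription severalfold. The fusions would then be weakening the machinery that drives their own expression, while GST continues to be made at the full rate.

My preferred explanation is therefore that the fusions form amyloid-like aggregates, deplete Mediator of Med15, and consequently turn down their own promoter. Their low abundance need not mean that they are unstable, and it does not argue against sequestration, since even reduced GAL expression can greatly exceed native Med15 levels. To test this, I would measure fusion mRNA per plasmid copy and chromosomal GAL1 mRNA over the induction. A fall in both as Med15 leaves the complex would support feedback, whereas normal transcripts would point to translation or protein turnover. I would also blot total, soluble and insoluble Med15, and use a less Med15-dependent promoter if matched expression is needed.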